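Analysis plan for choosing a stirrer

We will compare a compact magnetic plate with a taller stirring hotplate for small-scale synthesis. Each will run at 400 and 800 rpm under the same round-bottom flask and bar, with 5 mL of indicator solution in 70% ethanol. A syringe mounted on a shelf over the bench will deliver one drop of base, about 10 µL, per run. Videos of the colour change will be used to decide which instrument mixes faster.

A direct comparison could credit the compact plate with better stirring when its flask merely sits farther below the syringe. At these speeds, a drop released 3.5 cm above the liquid mixes some five to eight times sooner than one released at the surface. Even 1.75 cm gives a factor of two to three, enough to hide or reverse a modest difference between instruments.

The syringe will therefore go on an adjustable clamp, with its tip position measured from the liquid surface and reset whenever the stirrer changes. Each instrument will receive four additions from 0 cm and four from 3.5 cm at each speed. The needle, delivery rate and centring of the flask will stay the same.

From video at 240 frames per second, we will track the standard deviation of normalised green intensity in a constant region and time its 95% approach to the last ten frames' average.

Instruments will be compared only at matching heights and speeds. We will prefer one if its advantage exceeds replicate scatter, and specify the feed height in its operating instructions.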